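One pass through a desalting column can change which fuel works best in a yeast extract that makes protein. Creatine phosphate wins in desalted extract, whereas fructose bisphosphate can win in crude extract, probably because the column removes small molecules needed to use the sugar. More generally, a treatment applied to every candidate can handicap one of them, so the comparison partly measures the treatment.

Consider a case from pharmacology.

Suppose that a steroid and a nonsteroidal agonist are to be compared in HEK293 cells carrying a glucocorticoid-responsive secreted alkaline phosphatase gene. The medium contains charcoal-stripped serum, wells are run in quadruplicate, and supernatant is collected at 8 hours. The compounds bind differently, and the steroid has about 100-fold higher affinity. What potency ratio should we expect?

The agonists correspond to the fuels, and the collection time to the processing of the extract. When a signal accumulates, a slow agonist's EC50 can go on falling after a fast one's has steadied. If the steroid is slower, an early collection will show a smaller lead for it than a late one. If it is faster, the reverse holds. Affinity cannot tell us which, so no particular ratio can be promised.

Among agonists of the immune sensor STING, potency ratios can depend heavily on readout time. For this receptor, that is a suspicion to test. Unlike the extract maker, who can adopt the best combination, we must describe the gap across conditions.

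Collect full curves at 8 and 24 hours to begin with, checking that both plateaus are defined. Divide each compound's early EC50 by its late one. Compare onset through receptor entry into the nucleus, with each agonist at its own EC80. Similar shifts justify one ratio for that window. Unequal shifts call for more time points and a separate ratio for each.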